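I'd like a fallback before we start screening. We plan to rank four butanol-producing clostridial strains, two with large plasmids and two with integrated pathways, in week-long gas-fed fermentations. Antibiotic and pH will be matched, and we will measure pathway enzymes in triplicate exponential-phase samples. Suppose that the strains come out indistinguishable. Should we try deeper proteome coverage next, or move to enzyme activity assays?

Both fallbacks would examine the same early stage more closely. When a difference develops with time, a better instrument cannot find it in material collected before it arose.

Your exponential pellets would record how the four strains set out, with much of the week's fermentation still ahead. A tie could make a strain with short-lived expression look as good as one that sustains it. You might then decide that enzyme abundance is irrelevant and spend your effort elsewhere.

I would change the harvest time first. Pathway levels can be similar in young cultures yet diverge by stationary phase, and plasmid strains can lose expression although selection continues. We don't know why, and the connection with titer is only a correlation from limited work. Still, avoiding late samples for the sake of reproducibility may remove just the difference you need.

Use pilot curves of density, pH and products to see where each strain levels off. Harvest triplicates there, strain by strain, before density declines and without interrupting the gas. If you already have exponential values by then, divide late by early, and read a ratio well below one as fading. Since you haven't started, though, I would make early stationary phase the main harvest now.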